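A shallow initial rate can persuade you that an enzyme has failed to refold. Yet when a helper protein, a chaperone, keeps rebinding its nearly folded subunits, they may simply be slow to assemble. Activity can still be accelerating ten minutes later. Measuring too soon confuses how much can happen with how promptly it starts.

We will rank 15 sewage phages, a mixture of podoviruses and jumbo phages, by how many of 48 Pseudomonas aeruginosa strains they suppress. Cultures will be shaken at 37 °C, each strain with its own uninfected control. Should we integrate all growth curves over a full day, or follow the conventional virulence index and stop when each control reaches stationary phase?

The options differ in how long they let a mixed field of candidates respond. Until a delayed response begins, it is indistinguishable from none.

- The initial rate corresponds to the area before stationary phase.
- Subunits awaiting assembly correspond to infected cultures that have yet to lyse.
- Underestimated refolding corresponds to underestimated host range.

The shorter window could therefore put a broadly active phage near the bottom. The remedies differ a little, since the enzymologist fits each trace's steepest stretch, whereas this ranking needs a common interval.

Choose the full day, because some phages, certain Pseudomonas jumbos among them, lyse only once the control has stopped growing. Infect at OD600 0.1 with about 0.1 phage per cell, and divide each 0–24 hour area by its control's. Count ratios below 0.8 as hits, checking that controls vary by less than that margin. Give speed its own column, recording when the cumulative ratio first falls below 0.8.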